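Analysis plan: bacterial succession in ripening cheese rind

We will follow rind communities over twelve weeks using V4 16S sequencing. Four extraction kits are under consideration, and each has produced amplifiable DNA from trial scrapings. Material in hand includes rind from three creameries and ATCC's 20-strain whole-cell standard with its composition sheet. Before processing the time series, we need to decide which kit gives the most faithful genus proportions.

Rationale. Kit selection will rest on two independently supplied cell mocks. Closeness to a single label can reward a kit whose bias happens to cancel an oddity of that product. The ATCC standard can produce over 30% Bacillus where about 6% is expected, even with otherwise dependable methods. The cause is unknown, and the usual under-recovery of Gram-positive cells predicts the opposite.

Extractions. Every kit will process, in duplicate, the ATCC standard, another supplier's mock chosen to resemble rind as closely as possible, blanks and unpooled splits from each creamery.

Downstream controls. Matching DNA standards will be sequenced to detect errors introduced after extraction. They cannot establish whether an extraction error belongs to the kit or the cells.

Calculations. Each strain's cell fraction will be multiplied by its 16S copy number and divided by the sum of these products. We will compute observed-to-expected ratios and Bray-Curtis dissimilarity at genus level, because exact variants can overstate richness.

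Absent genera. Primer coverage and taxonomy will be reviewed first. Cutibacterium amplifies poorly with standard V4 primers, and Salmonella may appear only under its family.

Decision rules. Our approximate tolerances will be 1.5-fold for DNA and threefold for cells. If all four kits severely distort one mock in the same way while recovering the other, that mock will be reported but will contribute nothing to ranking or lysis optimization. A kit failing both mocks while others pass will be considered suspect. Universal failure will prompt a review of common steps.

Selection. Kits will be ranked on interpretable mock results, blank contamination and practicality. Differences among kits within a rind must be much smaller than differences among rinds.

Limits. The tolerances have little supporting evidence and may not transfer to cheese. Where feasible, anomalous taxa will be checked by qPCR and in another lot. Agreement will not rule out shared bias, and sparsely colonized early rinds will need their own validation against blanks.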